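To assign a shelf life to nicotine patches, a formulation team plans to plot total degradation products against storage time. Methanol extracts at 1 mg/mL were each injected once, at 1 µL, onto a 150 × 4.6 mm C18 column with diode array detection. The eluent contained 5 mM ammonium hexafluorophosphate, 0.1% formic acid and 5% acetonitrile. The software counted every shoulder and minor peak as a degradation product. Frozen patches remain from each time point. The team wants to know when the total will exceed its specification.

Question 1. Can the existing totals support a shelf life?

They cannot yet, because some shoulders may be nicotine itself. With so little chaotropic counterion providing retention, 1 µL of methanol can deform the main peak irreproducibly, despite occupying less than a thousandth of the void volume. Counting those deformations could create or obscure a trend.

Question 2. How should the measurements be repeated?

The team should use about 20 mM hexafluorophosphate and, preferably, prepare the retained samples in mobile phase. Where neither is feasible, it should reduce the injection to 0.5 µL. Support for these settings is narrow, so about six overlaid runs of the most concentrated extract should confirm a repeatable shape on this column.

Question 3. Which peaks then belong in the shelf life calculation?

A true degradation product should recur on reinjection and survive the change of conditions. Compare each candidate's UV spectrum with nicotine's. A match calls for further identification, since either nicotine or a close relative could give it. Regress the confirmed totals against time, and find where the upper confidence bound meets the specification.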